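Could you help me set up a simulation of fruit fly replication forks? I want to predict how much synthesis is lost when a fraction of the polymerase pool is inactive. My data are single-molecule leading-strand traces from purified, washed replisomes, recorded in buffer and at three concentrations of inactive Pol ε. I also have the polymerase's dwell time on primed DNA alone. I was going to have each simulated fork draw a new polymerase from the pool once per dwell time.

First establish whether your forks exchange polymerase at all, by recording active Pol ε at the same three concentrations. A helicase can retain a polymerase far beyond its solo dwell time, and inactive copies may stabilize that helicase without displacing the resident. Your rule could predict heavy losses where runs actually lengthen.

1. Compare uninterrupted runs, using a mutant that also lacks exonuclease activity. Similar gains over buffer with both proteins suggest stabilization. Shorter runs with inactive than active protein suggest exchange.
2. Model run length as L ≈ v/(k₀(c) + k_ex·c), where v is speed, c is mutant concentration and k_ex describes displacement. Let spontaneous stopping, k₀, vary with c. Lengths alone may not separate these terms, so test whether mutant prolongs helicase-only unwinding.
3. Run a bulk time course with saturating mutant. Normal growth that stops near the unchallenged single-molecule total length suggests replacement after dissociation and confirms that the mutant competes.
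4. Simulate displacement and vacancy filling as separate events, using lifetimes measured at forks.

Treat predictions above your tested concentrations, or for the lagging strand, as unverified.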